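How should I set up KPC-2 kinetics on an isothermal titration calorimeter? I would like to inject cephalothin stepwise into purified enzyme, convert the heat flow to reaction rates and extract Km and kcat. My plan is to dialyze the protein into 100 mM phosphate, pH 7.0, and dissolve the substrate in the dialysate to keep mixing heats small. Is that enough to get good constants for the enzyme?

Matching syringe and cell is right, but match them in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Phosphate is a competitive inhibitor of KPC-2, with an apparent Ki of roughly 7 mM, whichever instrument reads the rate. At your concentration, expect a smooth curve with a Km several times higher than in dilute HEPES with salt.

Calorimetry tempts people to use strong buffer, but 100 mM HEPES roughly triples the cephalothin Km compared with 10 mM. Stay dilute, and confirm that the pH holds through the run.

Then test your setup with replicate titrations spanning 10 to 100 mM buffer, keeping pH constant and compensating ionic strength with NaCl. Determine the apparent reaction enthalpy in each mixture, since buffer protonation contributes heat. Convert using rate = heat flow/(cell volume × ΔH), and fit each saturation curve. Movement in Km or kcat across the series shows dependence on the mixture.

Report the 10 mM HEPES result with its complete recipe as your primary measurement.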